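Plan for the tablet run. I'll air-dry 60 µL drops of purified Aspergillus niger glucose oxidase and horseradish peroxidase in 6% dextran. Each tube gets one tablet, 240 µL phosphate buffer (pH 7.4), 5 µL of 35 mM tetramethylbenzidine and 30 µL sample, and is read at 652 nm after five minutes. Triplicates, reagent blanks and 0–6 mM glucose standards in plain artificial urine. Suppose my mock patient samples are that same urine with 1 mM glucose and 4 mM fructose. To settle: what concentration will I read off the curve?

If the mock samples read wrongly while the blanks and standards looked fine, the cause would have to be something the standards do not share. Enzyme loss on drying, slow tablet dissolution, weak colour at pH 7.4 and quenching by urine components affect both alike. That leaves the fructose and whatever comes with it.

Direct oxidation is the first candidate. To raise the reading by 10%, fructose at 4 mM would have to give about 2.5% of the response of equimolar glucose. Purified Aspergillus niger glucose oxidase is highly selective for beta-D-glucose, and its activity on fructose is far below that. Fructose also does not appreciably consume peroxide or reduce the blue product within five minutes under these conditions.

The second candidate is glucose arriving with the fructose, through contamination or isomerisation. The same 10% error would require about 2.5% of the fructose to be glucose. Reagent-grade material normally contains much less, and isomerisation needs alkali, heat or an isomerase to proceed at a useful rate.

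A third possibility is that the sample falls on a flattened part of the curve. In 275 µL, it gives about 0.11 mM glucose against 0.64 mM tetramethylbenzidine, leaving ample dye. The highest standards may bend as dye or oxygen becomes limiting, but that would be visible, and a straight line should simply not be forced through them.

The expected reading is about 1 mM glucose, with no meaningful contribution from the fructose. No dilution correction is needed, because samples and standards are diluted identically.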